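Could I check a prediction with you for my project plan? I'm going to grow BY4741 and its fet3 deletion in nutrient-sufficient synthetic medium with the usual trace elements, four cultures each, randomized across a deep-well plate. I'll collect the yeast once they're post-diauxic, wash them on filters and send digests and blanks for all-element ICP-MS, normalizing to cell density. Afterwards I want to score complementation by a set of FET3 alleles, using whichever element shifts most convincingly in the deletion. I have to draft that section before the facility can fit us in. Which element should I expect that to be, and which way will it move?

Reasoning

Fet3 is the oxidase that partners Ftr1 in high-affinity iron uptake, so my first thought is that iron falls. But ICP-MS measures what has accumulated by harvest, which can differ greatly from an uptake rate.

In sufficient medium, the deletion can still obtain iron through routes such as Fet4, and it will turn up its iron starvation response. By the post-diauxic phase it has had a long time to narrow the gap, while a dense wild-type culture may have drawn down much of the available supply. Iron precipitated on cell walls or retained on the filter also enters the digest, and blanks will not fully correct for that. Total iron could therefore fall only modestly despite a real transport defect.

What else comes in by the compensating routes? Manganese, zinc and copper could, but a well-fed cell can adjust their uptake just as it does for iron. I have no firm reason to expect any of them to accumulate, so the known transport routes do not identify a winner.

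What fills the gap is empirical, and cannot be worked out from Fet3's function. In sufficient synthetic medium harvested post-diauxically, a fet3 deletion can contain up to about twice the usual molybdenum, while iron, copper, cobalt, manganese and zinc look unchanged. Limiting iron raises molybdenum in wild type too. The mechanism is unknown and the evidence for this exact pattern is thin, since related mutants grown in other ways can show low iron or copper.

Your first run will settle it, provided the medium contains molybdate and the facility quantifies molybdenum above the blanks. If it rises while iron stays flat, that fits an uptake defect and gives you your score. If iron or copper also falls, you have a supporting readout. If molybdenum is measurable but unchanged, the marker has not carried over to your conditions, and a clear fall in iron or copper would be the fallback.

I would draft the section around molybdenum rising in the deletion, with functional FET3 alleles bringing it back down toward BY4741 and inactive alleles leaving it high.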